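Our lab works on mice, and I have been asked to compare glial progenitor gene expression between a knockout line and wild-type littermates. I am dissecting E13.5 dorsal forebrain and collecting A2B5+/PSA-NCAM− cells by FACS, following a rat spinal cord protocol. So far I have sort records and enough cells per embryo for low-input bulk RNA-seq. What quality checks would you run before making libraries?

The standard check is to rerun sorted cells through the cytometer, but that cannot reveal unwanted cells sharing your markers. In E15 rat dorsal forebrain, postmitotic neurons account for over three quarters of that gate. The mouse fraction may differ, and a genotype effect on neuron numbers could masquerade as altered progenitor expression.

First stain fresh sorted cells from both genotypes for βIII-tubulin. If neurons are absent, make libraries directly.

If they are present, pilot the rat remedy, which exploits their poor adhesion and survival. Seed onto fibronectin/laminin in serum-free DMEM/F12 with N2-type supplements plus 10 ng/mL bFGF. Maintain for about a week, splitting twice and discarding whatever fails to attach. Look for zero βIII-tubulin+ cells among 300 in a spare well, and confirm that the survivors generate both astrocytes and oligodendrocytes but no neurons. Those checks will tell you whether the procedure transfers to mouse.

Match days and passages between genotypes, and describe the results as coming from expanded cells. If you need the native state, pilot single-cell sequencing instead.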